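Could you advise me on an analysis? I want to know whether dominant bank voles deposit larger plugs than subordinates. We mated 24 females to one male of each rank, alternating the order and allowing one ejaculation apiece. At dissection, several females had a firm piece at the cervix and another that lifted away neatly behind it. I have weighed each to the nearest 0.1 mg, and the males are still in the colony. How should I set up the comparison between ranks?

Crediting one piece to each male could understate the second male's plug and inflate the first male's remnant equally. Despite that neat separation, the cervical piece can contain both males' material, leaving only part of the second plug behind it.

For those females, keep the positions, weights and totals, but enter both males' plug masses as missing and report how many cases you excluded. Rest every male for at least a week, mate him to an unmated female, and weigh that plug. Compare dominants with subordinates using these new weights, since each has only one possible source.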